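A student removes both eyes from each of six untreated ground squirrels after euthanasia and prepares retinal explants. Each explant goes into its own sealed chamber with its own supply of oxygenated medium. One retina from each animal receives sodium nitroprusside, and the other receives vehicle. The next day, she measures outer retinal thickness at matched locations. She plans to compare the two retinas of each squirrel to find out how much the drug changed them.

**1. When does comparing a squirrel's two eyes mislead?**

In living squirrels, a damaging intravitreal dose of nitroprusside can also injure the vehicle-injected eye, shrinking the difference. Such experiments need baselines and separate vehicle-only animals.

**2. Could that happen here?**

No. The retinas were isolated before dosing and share neither an animal nor a medium, so treating one cannot affect the other.

**3. How should she analyze her measurements?**

She should proceed as planned, subtracting vehicle thickness from treated thickness for each squirrel and reporting the mean paired difference with its confidence interval.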